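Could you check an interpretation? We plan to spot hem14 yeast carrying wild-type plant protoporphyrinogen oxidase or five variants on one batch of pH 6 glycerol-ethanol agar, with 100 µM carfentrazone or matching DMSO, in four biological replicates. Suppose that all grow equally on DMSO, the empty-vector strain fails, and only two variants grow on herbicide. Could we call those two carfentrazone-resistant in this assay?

A single medium is worth a moment's thought, because an agent used outside its working range can seem powerless. Steroid-eating bacteria, for instance, can be scored as incapable merely because everything was supplied with one carrier.

For that to mislead you, the plates would have to leave the herbicide ineffective, so that sensitive cells grew too. This can happen with saflufenacil, which works better at pH 3, and with fomesafen at either pH.

You are using only carfentrazone, however, and 100 µM at pH 6 is a condition where it works, high as that dose looks beside the enzyme IC50. In your supposed result it also stops wild type, which shows that the challenge is real. So yes, use the one batch as planned, score each strain against its DMSO plate, and report those two as resistant under the stated conditions.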